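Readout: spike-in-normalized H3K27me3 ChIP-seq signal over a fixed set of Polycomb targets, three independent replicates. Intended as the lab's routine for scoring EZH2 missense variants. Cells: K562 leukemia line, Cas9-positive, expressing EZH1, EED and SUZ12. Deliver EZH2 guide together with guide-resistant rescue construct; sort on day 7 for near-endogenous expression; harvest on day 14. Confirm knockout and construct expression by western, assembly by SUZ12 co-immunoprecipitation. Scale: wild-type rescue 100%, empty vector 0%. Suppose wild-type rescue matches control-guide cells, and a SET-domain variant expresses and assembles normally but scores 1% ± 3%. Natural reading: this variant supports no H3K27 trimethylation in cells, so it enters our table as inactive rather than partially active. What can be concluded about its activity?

Let's see what could make an active variant score this low. Poor expression and failed assembly are covered. Two weeks might be short for rebuilding a lost mark, but the rescue arrives with the guide, and wild type matches control cells, so the construct and timing can support full signal. Inherited H3K27me3 should be diluted a hundredfold or more if the cells manage even seven divisions, and the spike-in keeps a global loss from being normalized away. So I believe the variant matches empty vector at these targets.

But what is in that zero? These cells express EZH1, which forms an active complex with the same EED and SUZ12. Empty vector therefore represents whatever EZH1 maintains with no EZH2 competing for those partners. Subtracting that is fine, provided EZH1 contributes equally in the variant cells.

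Would it? The variant assembles normally at near-endogenous levels, so it can take up core subunits and chromatin sites that EZH1 would otherwise have to itself. A dead variant could then score below zero, and a weak one could replace what it displaces. Purely for illustration, put wild type at 100 raw units and empty vector at 20. If the variant cuts EZH1's contribution to 5 and adds 16 of its own, the total is 21. That scores about 1%, despite real activity.

Of course, EZH1 may contribute almost nothing here, or may not be displaced, in which case your reading would hold at these targets. But the westerns and co-IP don't establish either, and the ±3% only tells us how precisely we know the sum. This could move a variant between exactly the two categories you want to separate.

An assembling, catalytically dead control would show whether the true floor is below zero. Removing EZH1 is more direct, though, because any signal the variant then adds should be its own.

So for now I'd record “no net rescue at Polycomb targets; inactive versus partially active unresolved.” To classify this variant and others near zero, I'd repeat the rescue with EZH1 also knocked out, scaling between wild type and a catalytically dead EZH2. Signal above that floor would mean partial activity, while a match would justify “no detectable trimethylation at these targets.”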